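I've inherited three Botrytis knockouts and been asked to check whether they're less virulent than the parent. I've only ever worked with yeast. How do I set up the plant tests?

Start with spore drops on attached French bean and detached tomato leaves in parallel, comparing each knockout with its parent on the same leaf. Use plants about three weeks old for bean or five for tomato, and practise once with the parent alone.

Grow all strains on malt extract agar at 20 to 22 °C for 10 to 14 days with light, ideally including near-UV. Scrape the conidia into water, filter through Miracloth and count on a haemocytometer. Dilute to 200,000 per mL in half-strength potato dextrose broth just before use, since Botrytis infects poorly in water. The spores spread easily, so work away from your yeast.

Use lidded boxes, with bean plants in their pots and tomato leaves on mesh over wet paper. Apply 5 µL drops either side of the midrib, including broth-only controls, and keep them at 20 to 22 °C without letting the drops dry. Photograph with a ruler at 48 and 72 hours, expecting parent lesions around a centimetre across by the end, and count failed infections. Use twelve leaves per knockout and host from several plants, repeat three times and analyse the paired differences, testing whether they depend on host.

If the genes help detoxify reactive oxygen, add intact Arabidopsis or Nicotiana benthamiana, because such mutants can look nearly normal on detached tomato yet be impaired elsewhere. It's unclear whether species or detachment is responsible, so compare attached tomato if your hosts disagree.

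Measure growth on agar too, to distinguish poor virulence from general sickness. If a mutant won't sporulate, use mycelial plugs for every strain. Check by PCR that the deleted gene is absent, because Botrytis is multinucleate and can retain wild-type nuclei, and confirm any defect by complementation.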